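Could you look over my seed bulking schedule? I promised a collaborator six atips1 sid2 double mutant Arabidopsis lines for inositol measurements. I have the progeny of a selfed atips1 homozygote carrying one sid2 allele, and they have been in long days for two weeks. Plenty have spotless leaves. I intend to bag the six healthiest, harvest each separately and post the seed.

Genotype at SID2 before you bag anything. Choosing spotless plants works only if heterozygotes develop lesions, and in atips1 a single copy of the normally recessive sid2 allele can keep the leaves clean. Of your six plants, only about two would be double mutants. The others would give your collaborator segregating seed.

1. Confirm that atips1 single mutants formed lesions when induced at the same age, light and day length. Late induction can also leave plants looking healthy.
2. Count the family. Dominant suppression predicts three clean plants to one lesioned, while recessive suppression predicts the reverse. Test both ratios.
3. Genotype about 36 clean plants by PCR. With a third expected to be homozygous, that should yield around twelve and very probably at least six.
4. Include several lesioned siblings, which should have two functional copies. Finding heterozygotes only in the clean class supports dominance in your material. This is worth checking because the effect is documented for just one allele combination.
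5. Bag six confirmed sid2 homozygotes and send only their seed.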